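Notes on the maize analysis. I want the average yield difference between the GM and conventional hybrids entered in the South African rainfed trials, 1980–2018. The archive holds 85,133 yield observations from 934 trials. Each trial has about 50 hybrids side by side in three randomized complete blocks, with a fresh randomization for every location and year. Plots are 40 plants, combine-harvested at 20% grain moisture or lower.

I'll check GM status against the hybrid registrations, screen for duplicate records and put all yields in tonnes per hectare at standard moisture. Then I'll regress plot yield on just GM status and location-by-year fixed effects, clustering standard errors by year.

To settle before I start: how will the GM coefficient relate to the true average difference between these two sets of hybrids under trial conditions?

With location-by-year effects, I'm comparing GM and conventional hybrids grown at the same place in the same season. Rainfall, site quality and the general rise in yields since 1980 are absorbed, so GM hybrids get no credit merely for appearing in later years.

Does leaving out replicate matter? Blocks can certainly differ in soil or moisture, but to bias the coefficient, the better ones would need a larger share of GM plots. Each complete block contains every hybrid, so that share is identical, and fresh randomization deals with position within blocks. With complete data, adding block effects would leave the coefficient exactly unchanged.

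I do notice that 934 trials with 50 hybrids and three blocks would give roughly 140,000 plots, against 85,133 records. I'd see during cleaning whether that reflects smaller trials, entry means or missing plots. Even missing plots would have to be lost selectively by both GM status and yield or block quality to cause much bias, and nothing here suggests that.

Then I ask which average I'm getting. Each location-year is weighted by its number of plots times p(1−p), where p is its GM share. Trials with only one type, including all those before GM hybrids arrived, contribute nothing, while large, evenly mixed trials count most. This would depart substantially from an equally weighted average only if the yield gap varied strongly with those weights. It is a reasonable summary of the side-by-side comparisons.

I therefore expect the coefficient to be an essentially unbiased estimate of the weighted average within-trial difference, in tonnes per hectare, between the GM and conventional hybrids entered together, with no built-in overstatement or understatement. I'd run the model as planned. The difference includes the hybrids' genetic backgrounds as well as their transgenes, which suits a question about these two sets of hybrids.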